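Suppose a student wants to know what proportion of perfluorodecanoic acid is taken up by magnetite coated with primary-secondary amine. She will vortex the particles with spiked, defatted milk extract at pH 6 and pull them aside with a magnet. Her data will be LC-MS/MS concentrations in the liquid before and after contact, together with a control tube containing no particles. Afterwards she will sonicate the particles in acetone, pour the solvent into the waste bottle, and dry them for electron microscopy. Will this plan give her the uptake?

Both measurements are made on the loading liquid, before any acetone touches the particles. Nothing that happens during the later cleaning can change them.

Solvent cleaning matters when the result depends on recovering what the particles hold. Brief sonication in plain acetone, without base, releases long-chain PFAS from this sorbent after loading from defatted milk extract at pH 6. Acetonitrile and methanol release them too. An analyst who discarded such a wash and measured only a later basic eluate would be throwing analyte away, and should analyse the acetone instead.

Uptake measured by depletion needs no elution. Add labelled standards to the liquid portions after collecting them, measure the concentrations, and calculate:

Percentage removed = 100 × (starting concentration − final concentration) / starting concentration.

This assumes that the liquid volume stays the same. The tube without particles shows whether losses to the walls are contributing to the apparent uptake.

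The student should go ahead as planned and dispose of the acetone as PFAS-containing solvent waste.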